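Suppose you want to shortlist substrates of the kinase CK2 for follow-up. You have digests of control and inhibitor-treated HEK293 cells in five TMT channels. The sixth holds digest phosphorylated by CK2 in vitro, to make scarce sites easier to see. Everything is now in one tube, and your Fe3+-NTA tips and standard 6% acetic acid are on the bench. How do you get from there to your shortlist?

A substrate makes your shortlist only if its peptide stays on the tip. Attach TMT, and an acid concentration that worked perfectly well before can let that peptide drain away, booster channel included. The surviving ratios look fine while candidates vanish. So condition the tip and apply your sample in 0.5% acetic acid in water, around pH 3. Rehearse with a labeled aliquot, and re-enrich its desalted flow-through and washes to measure what escaped. Only then rank sites by their response to the inhibitor, remembering that an undetected site may still be a substrate.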